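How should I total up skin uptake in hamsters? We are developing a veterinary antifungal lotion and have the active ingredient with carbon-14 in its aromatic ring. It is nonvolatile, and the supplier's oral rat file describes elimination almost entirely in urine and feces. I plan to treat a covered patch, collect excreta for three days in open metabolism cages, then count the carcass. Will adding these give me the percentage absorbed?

**Best answer:** It will give you a lower bound. Any label that the hamsters metabolize to CO₂ has crossed the skin, yet open cages let it escape. Low volatility and a ring label don't prevent this. A compound that rats barely exhale can lose roughly a quarter of its absorbed label that way in mice at a low skin dose, more than even oral mouse data would suggest. That rests on one compound, so measure it in your hamsters.

House them singly in sealed, flow-through glass chambers that separate urine and feces. Pull the exhaust through two isopropanol traps for organics, then two 1 N NaOH traps for CO₂, all on ice. Replace them at 4, 8, 12 and 24 hours, then daily, counting each separately. Include your lowest dose.

Add CO₂ and exhaled volatiles to urine, cage rinse, feces, gut contents, tissues and remaining carcass. List the washed patch of skin separately as potentially absorbable. Return to open cages only if a matching three-day pilot shows negligible exhalation.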